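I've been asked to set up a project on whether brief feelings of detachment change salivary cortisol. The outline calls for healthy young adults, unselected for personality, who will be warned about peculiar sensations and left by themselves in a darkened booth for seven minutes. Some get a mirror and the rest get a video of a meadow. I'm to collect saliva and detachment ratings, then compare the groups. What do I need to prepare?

The meadow video, watched alone in that booth, catches my eye. It will raise depersonalization/derealization (DPDR) in my average and high trait dissociators, and absorption in low ones too. With both groups becoming detached, I could miss any cortisol difference that detachment causes.

Reading doesn't detectably raise DPDR at any trait level, although average and high dissociators still become more absorbed. So I need separate ratings of both states, before and after, from everybody. I'll replace the meadow with a factual article about mapmaking, keeping the booth, lighting and seven minutes unchanged.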